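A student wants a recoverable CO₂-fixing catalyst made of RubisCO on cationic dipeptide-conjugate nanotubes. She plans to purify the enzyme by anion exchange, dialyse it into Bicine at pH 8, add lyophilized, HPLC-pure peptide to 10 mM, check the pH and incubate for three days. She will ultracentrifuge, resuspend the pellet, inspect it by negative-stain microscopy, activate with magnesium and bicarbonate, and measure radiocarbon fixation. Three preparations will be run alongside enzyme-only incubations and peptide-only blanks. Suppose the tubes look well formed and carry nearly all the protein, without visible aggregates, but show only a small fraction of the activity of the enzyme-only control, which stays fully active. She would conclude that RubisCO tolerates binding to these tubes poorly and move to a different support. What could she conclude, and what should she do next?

Immobilization normally involves a finished, insoluble support, so that the enzyme encounters little except a surface. Lost activity can then reasonably be blamed on binding. Here the support forms around the enzyme, which first meets 10 mM freshly dissolved peptide. A cationic conjugate hydrophobic enough to assemble can also behave as a surfactant, binding acidic patches and loosening subunit contacts. RubisCO's active sites lie between subunits, so modest disruption could inactivate it. Growing tubes might also enclose the enzyme and restrict substrate access.

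The planned checks would miss both effects. Damaged or buried protein could sediment with well-formed tubes without producing visible aggregates. The enzyme-only control shows that three days in Bicine is harmless, but it never encounters free peptide, while the peptide-only blank measures only background counts.

Other explanations are weaker. HPLC-purified peptide often carries trifluoroacetate and residual acid, but the pH check covers acidification, and pelleting removes most soluble counterion. Loss of carbamylation during dialysis should be reversed by magnesium and bicarbonate, as the active control indicates. Poor recovery is excluded because the pellet holds nearly all the protein. Cationic tubes could bind some ribulose bisphosphate, but this should be reversible and less important with substrate in generous excess.

She could therefore conclude that assembling these tubes in the enzyme's presence gives a poor catalyst, but blaming the finished surface risks discarding a usable support. That ambiguity is nearly certain, although damage during assembly is only the leading explanation. She should make one change before moving on, which is to assemble the peptide alone, pellet and wash the tubes, and then add RubisCO for a short binding period. If activity per amount of bound protein recovers, the support is worth keeping. If it remains low, trying another is justified.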